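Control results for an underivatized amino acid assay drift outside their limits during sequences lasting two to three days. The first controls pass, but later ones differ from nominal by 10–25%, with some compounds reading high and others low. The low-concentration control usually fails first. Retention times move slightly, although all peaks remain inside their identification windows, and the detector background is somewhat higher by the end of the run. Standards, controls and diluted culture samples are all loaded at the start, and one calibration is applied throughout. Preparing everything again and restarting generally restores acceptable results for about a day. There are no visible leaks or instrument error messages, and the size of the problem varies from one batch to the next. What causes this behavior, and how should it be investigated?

My best bet is that detector response drifts away from the initial calibration, with vial aging contributing. Assuming this is HPAEC-PAD, eluent aging would explain the retention shifts and could raise the background, while electrode changes affect amino acids unequally. With LC-MS, suspect source fouling.

In the vials, evaporation raises everything, microbes consume selected amino acids, and glutamine degrades. Leachables can add signal under early peaks, hurting the low control most. In HPAEC-PAD, unwashed glass can give a growing peak under arginine, so try polypropylene vials if arginine is among those reading high. Restarting with everything fresh hides which cause matters.

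At the next failure, change nothing and inject the aged control, a freshly thawed control and a water blank that sat in the tray. If only the aged control fails, the vials are responsible, and peaks in the blank indicate contamination. If both fail alike, it is the system. In that case, replace the eluents and retest, then wash the column, then service the electrode and check the reference. Check low-level integration too.

For the next batch, keep eluents under inert gas, hold the tray at 4 to 8 °C, filter the samples and load daily. Add an internal standard such as norleucine, run controls every ten injections and recalibrate daily with fresh standards. If drift persists, limit sequences to 24 hours. Repeat any samples not bracketed by passing controls.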